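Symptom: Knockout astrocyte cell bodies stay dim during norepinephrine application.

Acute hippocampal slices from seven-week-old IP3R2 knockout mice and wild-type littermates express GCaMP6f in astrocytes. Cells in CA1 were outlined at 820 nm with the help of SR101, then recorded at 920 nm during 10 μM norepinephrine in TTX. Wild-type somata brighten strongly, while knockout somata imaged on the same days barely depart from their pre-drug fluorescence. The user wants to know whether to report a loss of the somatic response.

Report the loss. Expecting silent knockouts can mislead in the ventral tegmental area (VTA), where somata lacking IP3R2 may keep a low, sustained response, probably through other IP3 receptors. That evidence is thin, and labs disagree even about wild-type VTA responses, so anyone working there should check their own preparation. These slices are hippocampal, however, and deleting IP3R2 largely silences somata in that region. The responding littermates also show that the drug and imaging work.

Continue with the standard analysis.

1. Keep every cell outlined at 820 nm, since that selection did not depend on activity.
2. Calculate ΔF/F0 = (F − F0)/F0, where F0 is the mean pre-drug fluorescence.
3. Count somata exceeding their baseline mean by four standard deviations, using matching time windows for both genotypes.
4. Present the responding fraction, maximum amplitude and area under the curve for each mouse.

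Conclude that the somatic response in CA1 depends largely on IP3R2 under these conditions. Limit the statement to cell bodies, because processes were not measured.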